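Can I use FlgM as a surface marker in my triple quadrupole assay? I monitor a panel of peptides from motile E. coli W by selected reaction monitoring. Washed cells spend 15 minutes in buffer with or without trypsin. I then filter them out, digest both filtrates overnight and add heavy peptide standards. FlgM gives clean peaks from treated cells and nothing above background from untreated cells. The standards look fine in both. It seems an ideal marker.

I would not use it that way. FlgM is a soluble exported protein, and your reasoning assumes that secretion would show up equally in both filtrates. Briefly incubated, washed cells may yield almost none unless trypsin is present. Trypsin might increase export by damaging flagella, free cell-associated protein, or make peptides that survive filtration better. A targeted instrument cannot distinguish these causes, and standards added after filtration miss all earlier losses.

Sort your panel into surface-anchored, secreted and cytoplasmic proteins before comparing peaks. Choose a marker from the first group, and report FlgM as showing protease-dependent recovery. Keep digesting both filtrates, for about 20 hours. Add transitions for elongation factor Tu and ribosomal proteins to see whether FlgM follows lysis.

The evidence is thin, and applying it to E. coli is an inference from Salmonella. To investigate, spike intact protein into a control before filtering, try inactivated trypsin, and immunoblot pellets and supernatants. Meanwhile, do not read an absent peak as zero secretion.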